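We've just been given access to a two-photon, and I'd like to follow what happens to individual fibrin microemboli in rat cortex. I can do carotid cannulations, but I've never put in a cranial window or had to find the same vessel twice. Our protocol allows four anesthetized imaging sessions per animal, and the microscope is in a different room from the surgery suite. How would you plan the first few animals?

Plan around the first few hours, because small fibrin clots (10 to 40 µm) can be gone from rat brain within a day. Learn the window and vessel relocation before adding emboli, ideally with someone experienced in rat windows beside you.

1. Practice on cadavers, then one or two terminal animals. Aim for a 4 mm craniotomy over MCA territory, sealed with glass, with a cemented headplate. Cool the drilling with saline. Rat dura scatters strongly and usually needs removing. Thinned skull is gentler but gives limited depth in rats.
2. Use the next two for recovery windows without emboli. Allow two to three weeks to settle, and prove you can find the same capillaries twice.
3. Photograph the surface vessels as your map. Keep the headplate orientation fixed, record coordinates from a distinctive branch point, and work down along penetrating vessels.
4. Pilot the embolus dose terminally, since few will land under the window. Clearance time is uncertain and may depend on your preparation, so follow these clots for several hours. Pair red-labeled fibrin with intravenous 2 MDa FITC-dextran (about 0.3 mL of 5%), starting near 800 to 850 nm. Inject on the window side through the external carotid stump, preserving internal carotid flow. Include differently colored polystyrene beads to distinguish clearance from failed delivery, keeping the dose low because they also occlude vessels.
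5. Then follow two or three animals at baseline, from injection through the first hour, at 3 to 6 hours and at 24 hours, when you may find only beads. If clots persist, move the last session to day three or seven.
6. Survey widely, then take stacks at 1 to 2 µm steps around five to ten emboli, with line scans for flow. Include downstream branches, because a missing embolus may simply have moved. Perfuse at the last session for histology.

Rehearse the room transfer with portable isoflurane, heat and monitoring, and check that rat and frame fit under the objective. Confirm that your protocol permits two anesthetics in one day. If the move is slow, ask about approval to transport with the catheter secured and inject on the stage. That captures arrival and could combine baseline and injection into one session, freeing another for follow-up.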